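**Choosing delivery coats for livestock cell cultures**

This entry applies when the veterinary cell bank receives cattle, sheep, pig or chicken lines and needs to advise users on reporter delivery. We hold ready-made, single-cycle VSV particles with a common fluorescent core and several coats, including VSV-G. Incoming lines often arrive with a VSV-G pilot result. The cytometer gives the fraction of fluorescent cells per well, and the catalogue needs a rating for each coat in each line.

1. **Run every coat, whatever the pilot showed.** A culture can resist VSV-G entry yet admit another coat efficiently. For small coat panels, add a broadly active control that uses a different receptor.

2. **Seed equal cell numbers and include our fixed susceptible reference line.** This verifies each stock and anchors comparisons.

3. **Set a threshold for each culture.** Use replicate wells given dose-matched, envelope-free particles, since background varies between lines.

4. **Revisit blank and saturated wells.** Read negatives again at about 72 hours to catch delayed expression. Repeat saturated conditions at one tenth of the dose, or less, because saturation hides differences.

5. **Accept a line when any coat reproducibly clears its threshold.** This is the decisive step. All particles share a core, so a test coat demonstrates that it works just as well as a control does. Failures with other validated stocks, VSV-G included, then suggest entry blocks.

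6. **Verify lone positives.** Antibody blocking or receptor knockdown checks that the signal depends on that coat.

7. **Catalogue wholly negative lines as unresolved.** Each unrelated coat that fails makes a post-entry block likelier, but only a separate entry assay can locate it.

8. **Rate coats individually.** From positive fraction p, calculate m = −ln(1 − p), which allows for multiple hits per cell. Then calculate T = (m − m_background)/v, where v is stock volume, and record log10(T_line/T_reference) for the same stock. Record undetected entry as an upper bound.

9. **List VSV-G as one more coat.** Never use it as the denominator, because that inflates all other ratings wherever its own entry is weak.

These ratings do not establish that a coat's parent virus can replicate in the culture. The formula is a convention, and the acceptance rule rests on limited evidence from replicating VSV, so check important inferred blocks with a direct entry assay.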